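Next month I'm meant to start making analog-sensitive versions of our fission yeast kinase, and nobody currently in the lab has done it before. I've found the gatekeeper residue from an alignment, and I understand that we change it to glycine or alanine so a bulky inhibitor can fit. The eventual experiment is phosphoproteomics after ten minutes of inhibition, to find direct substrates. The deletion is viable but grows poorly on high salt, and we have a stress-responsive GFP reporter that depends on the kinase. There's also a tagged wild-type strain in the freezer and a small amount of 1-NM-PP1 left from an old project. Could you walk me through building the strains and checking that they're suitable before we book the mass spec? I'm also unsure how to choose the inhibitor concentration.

I'd build both glycine and alanine alleles at the native locus, using Cas9 or ura4 replacement with 5-FOA selection. Match the tag in your wild-type strain, sequence the whole gene, and keep two independent clones of each.

- Without drug, compare them with wild type and the deletion for protein level, reporter induction and growth on high salt (try 1 M KCl). Gatekeeper changes often weaken a kinase, and residual activity may still give normal GFP and growth, so also compare initial rates in a kinase assay with equal amounts of immunoprecipitated protein. Keep the allele closest to wild type.
- Titrate 1-NM-PP1 at 0.1, 0.3, 1, 3, 10 and 20 µM with matched DMSO, adding it ten minutes before stress. Choose the lowest dose that reduces reporter induction to the deletion's level without affecting wild type. Use small cultures, then confirm with a fresh batch big enough for the proteomics.
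- GFP is too slow to prove inhibition within ten minutes, so check a dependent phosphosite or target transcript.

If inhibition is weak, try 3-MB-PP1 or 3-BrB-PP1. If both alleles are badly impaired, try second-site suppressor mutations.

For the mass spec, use four replicates of mutant and wild type, each with drug or DMSO. If the kinase needs stress for activity, apply it during inhibition. Quench directly with cold TCA, since centrifuging live cells triggers stress signaling. Even ten-minute hits can be indirect, so confirm the best with purified kinase.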